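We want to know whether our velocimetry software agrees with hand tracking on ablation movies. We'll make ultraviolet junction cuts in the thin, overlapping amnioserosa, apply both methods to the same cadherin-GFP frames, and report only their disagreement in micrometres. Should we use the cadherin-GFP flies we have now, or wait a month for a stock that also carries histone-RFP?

As in any experiment aimed by one label, your shots may damage things you can't see. That misleads when the response is attributed to the intended target. In the amnioserosa, nuclei often underlie junctions, and hitting one is associated, for unknown reasons, with outward movement that can be mistaken for tension.

You may well hit some. But you're inferring nothing about forces, and both methods receive identical frames. Whatever makes a vertex move, they should agree on where it went.

Use the flies you have. Take projections one second before and five seconds after cutting, track vertices by hand without seeing the software's output, and compare the vectors at matching positions. Keep inward and outward cases alike, and report the disagreement per embryo.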